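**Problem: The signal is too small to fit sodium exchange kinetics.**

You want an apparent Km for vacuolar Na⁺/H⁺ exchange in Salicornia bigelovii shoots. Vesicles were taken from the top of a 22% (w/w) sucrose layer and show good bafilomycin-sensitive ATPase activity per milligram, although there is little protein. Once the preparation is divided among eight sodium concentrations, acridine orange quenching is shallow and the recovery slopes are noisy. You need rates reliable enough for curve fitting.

The telling detail is collection above 22% sucrose from this species. Its shoot tonoplast sits at roughly 26–31% (1.11–1.13 g/mL), so most probably travelled through the layer. Good specific activity does not reveal that loss, and refitting cannot repair it.

Assay any saved lower material for total bafilomycin-sensitive ATPase. Next, make fresh microsomes in buffer osmotically matched to the sap, avoiding carbonate and urea. Separate them on continuous 20–45% sucrose at 100,000 × g for about 14 hours at 4°C. Record sucrose concentration and total bafilomycin-sensitive activity in each of twelve fractions. Pool the peak, and in future collect between steps placed just above and below its density. Check vanadate-sensitive ATPase, chlorophyll, and mitochondrial and endoplasmic reticulum markers for contamination.

The range given here is an estimate, and pumping by vesicles from it is unverified. Confirm that your pool produces a bafilomycin-sensitive quench that ammonium reverses. Only then repeat the sodium series with equal protein and similar starting quenches, and fit the initial recovery rates.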